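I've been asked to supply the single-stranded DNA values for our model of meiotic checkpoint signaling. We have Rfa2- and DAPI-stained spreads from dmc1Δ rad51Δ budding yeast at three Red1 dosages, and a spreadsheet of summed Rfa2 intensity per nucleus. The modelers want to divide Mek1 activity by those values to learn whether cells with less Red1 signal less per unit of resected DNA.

I should base that denominator on Southern measurements of resection and break levels. The spreadsheet sums include any large RPA clumps in DAPI-poor regions. Such clumps appear even in rad50S cells, which cannot resect their breaks, and become commoner as Red1 drops. They could inflate my denominator and make low-Red1 signaling look falsely weak.

I'll score clumps separately, remeasure only chromosomal foci and tracks, and stain rad50S at each dosage, expecting corrected values near baseline. The clumps' share of the signal isn't established, so I'll measure it before passing on any imaging numbers.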